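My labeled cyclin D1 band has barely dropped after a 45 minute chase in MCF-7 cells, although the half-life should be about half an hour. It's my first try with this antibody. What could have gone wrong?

With an untested antibody, my first suspicion is that the band isn't cyclin D1. It runs at about 36 kDa, close to its more stable partner CDK4 at about 34 kDa, which can co-precipitate, and background bands are common. Run a control IgG IP alongside, and check whether cyclin D1 siRNA removes the band. To shed partners, heat the lysate in 1% SDS and dilute tenfold into Triton buffer before the IP, provided the antibody binds denatured protein.

The next possibility is an ineffective chase. Wash twice and add warm complete medium with at least 2 mM each of cold methionine and cysteine. Total TCA-precipitable counts should stop rising.

Also check the measurement. You'd expect about 35% remaining at 45 minutes, and saturated film or a poorly recovered zero could hide that drop. Use a phosphorimager, equal input counts and duplicate zeros. Pulse for 15 to 20 minutes, and collect at 0, 15, 30, 60 and 120 minutes from subconfluent cells, keeping dialyzed serum in the starvation and labeling medium.

The quickest independent check is a 50 µg/mL cycloheximide time course, blotted with a validated cyclin D1 antibody. If that falls quickly, the problem is your IP or chase, and I'd switch antibodies if the TCA counts are flat. If it's stable too, turnover really may be slower under your conditions.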